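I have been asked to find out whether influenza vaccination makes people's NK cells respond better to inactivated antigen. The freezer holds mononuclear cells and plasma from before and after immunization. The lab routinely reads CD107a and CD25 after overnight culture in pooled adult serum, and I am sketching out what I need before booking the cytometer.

What could actually differ between my wells? Adults have met influenza before, so the pool supplies enough IgG to trigger both markers at either visit. I would see little movement even after a useful vaccination. I cannot treat CD25 as a gauge of T cell help either, because blocking IL-2 has no apparent effect on it, whereas removing IgG or blocking type I interferon signaling lowers it.

If the cells have changed, IFN-γ is my best chance of seeing it. I will divide one serum lot, strip IgG from half with protein G, and run baseline and two-week cells in both at 10%. After subtracting unstimulated values, I will compare visits within each half. I need cytomegalovirus serology too, since positive donors show little increase.

If the antibodies have changed, I need each person's before and after plasma on the same baseline cells, with CD107a analyzed vaccine by vaccine. Intramuscular products can push it up, but the picture elsewhere is unsettled and it sometimes falls. I will pilot that comparison before assuming either outcome.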